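A quick look at stained clumps in a flow chamber suggests that a bacterial mutant still builds some biofilm. The clumps may simply be resting there, because the slow feed never sweeps them off. A stronger flush tests their attachment.

A cytosol preparation can deceive too: moderate centrifugation leaves small vesicles behind, and their contents are scored as free protein. Both assays count nearby material as the real thing.

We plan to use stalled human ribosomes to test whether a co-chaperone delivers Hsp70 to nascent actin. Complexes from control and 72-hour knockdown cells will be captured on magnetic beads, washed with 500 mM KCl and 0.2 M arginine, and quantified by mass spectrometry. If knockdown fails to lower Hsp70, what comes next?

The readout sums target and surroundings, so a steady neighbour can conceal what the target does. Ribosome-bound Hsp70 would be our loose clumps or vesicles, inflating chain binding and making the co-chaperone seem dispensable.

Do not copy the stronger flush. Our wash can dislodge the 40S and probably opens an Hsp70 site on eL24, which could explain about 0.2 copies per ribosome.

1. Measure small-subunit proteins and eIF6 relative to the large subunit.
2. Compare identically washed chains of several lengths.
3. Exchange into arginine-free buffer, crosslink with 1 mM DSBU for one hour at 25 °C, and verify that the chain yields links.
4. If Hsp70 is constant and contacts only the ribosome, retest the knockdown with gentler purification or in-cell measurements.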